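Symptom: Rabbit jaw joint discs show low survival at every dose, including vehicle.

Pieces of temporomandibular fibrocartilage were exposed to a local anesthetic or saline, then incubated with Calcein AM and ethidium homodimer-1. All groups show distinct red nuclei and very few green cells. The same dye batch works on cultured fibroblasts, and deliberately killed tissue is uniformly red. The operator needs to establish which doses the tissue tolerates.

Possible cause: Living cells are going uncounted. Calcein AM appears to enter dense fibrous tissue poorly, even in small fragments, whereas ethidium still labels dead cells. Neither a monolayer nor killed tissue tests for this failure.

Diagnosis: Stain a freshly excised disc, sampling every region used in the experiment. Treat any region below roughly 85% viable as a staining problem to resolve before comparing doses. If all regions pass, examine the exposure conditions instead.

Remedy: After drug exposure, place 3–5 mm pieces in Collagenase P (1 mg/mL in serum-free, high-glucose DMEM) at 37°C for 1 hour. Follow with 6.3 µM Calcein AM and 0.8 µM ethidium homodimer-1 in serum-free DMEM for another hour at 37°C, protected from light. Rinse twice and image at once. Handle controls identically.

Verification: Fresh regions should now pass, and killed tissue should remain near zero. Stain killed pieces with and without digestion to detect any loss of dead cells. Support for this remedy is limited and comes from bovine spinal discs, so rabbit tissue needs these checks.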